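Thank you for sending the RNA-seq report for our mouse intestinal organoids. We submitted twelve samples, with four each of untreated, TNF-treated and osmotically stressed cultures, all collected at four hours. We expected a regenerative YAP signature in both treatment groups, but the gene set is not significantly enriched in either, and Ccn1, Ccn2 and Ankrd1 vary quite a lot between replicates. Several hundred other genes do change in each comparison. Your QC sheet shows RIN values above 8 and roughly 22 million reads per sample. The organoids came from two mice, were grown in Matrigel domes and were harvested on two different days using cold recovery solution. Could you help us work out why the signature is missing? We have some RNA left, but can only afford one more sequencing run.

The likeliest cause is the harvest. Cold recovery removes the matrix and changes cell tension, and Ccn1, Ccn2 and Ankrd1 respond rapidly to handling, so differences in processing could obscure a treatment effect. Your RNA quality and depth are adequate, and the other changes show that both treatments worked.

Mouse or harvest day effects come next. Check the PCA and these three genes against mouse, day and time in recovery solution, then refit with mouse and day as covariates where the design allows. Run ranked enrichment with an intestinal regenerative signature, including Ly6a, Clu, Anxa1 and Tacstd2, since generic YAP sets may fit poorly. Four hours may also be too early for that program, or the treatments may simply not activate YAP.

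Please hold off on sequencing, as the remaining RNA would carry the same biases. Instead, split fresh control and treated cultures between cold recovery and direct lysis of the domes in TRIzol. Run qPCR at 1, 4 and 24 hours, with a LATS inhibitor as a positive control. Tighter replicates with direct lysis implicate harvesting, while induction only at another time implicates timing.

Sequence once qPCR shows a response, ideally using three or four mice with all treatments harvested together. If only the positive control responds, revisit the stimuli first. The osmotic dose could be too high, since about 100 mM sorbitol can activate YAP, while 200 mM or more tends to raise its inhibitory phosphorylation. This may not hold in organoids, so compare 50 and 100 mM with your current treatment by qPCR.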